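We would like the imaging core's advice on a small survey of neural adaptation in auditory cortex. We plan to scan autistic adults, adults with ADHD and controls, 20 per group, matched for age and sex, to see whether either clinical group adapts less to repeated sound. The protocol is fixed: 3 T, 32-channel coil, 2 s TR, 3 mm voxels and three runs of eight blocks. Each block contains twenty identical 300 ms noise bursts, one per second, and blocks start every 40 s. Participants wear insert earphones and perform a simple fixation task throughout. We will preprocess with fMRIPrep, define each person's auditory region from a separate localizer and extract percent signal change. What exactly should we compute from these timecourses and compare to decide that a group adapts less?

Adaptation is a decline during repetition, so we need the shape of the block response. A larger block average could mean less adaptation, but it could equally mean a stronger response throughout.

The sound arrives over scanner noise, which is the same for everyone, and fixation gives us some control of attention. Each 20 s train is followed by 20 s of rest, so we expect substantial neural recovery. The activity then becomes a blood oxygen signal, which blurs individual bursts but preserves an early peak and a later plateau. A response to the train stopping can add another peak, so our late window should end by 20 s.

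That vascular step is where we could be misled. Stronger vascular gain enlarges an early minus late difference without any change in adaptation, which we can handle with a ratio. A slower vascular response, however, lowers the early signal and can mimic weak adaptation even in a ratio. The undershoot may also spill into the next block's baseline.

Nor does it have to wait for the block to end. The first burst's undershoot arrives while later bursts are still playing. If responses add roughly linearly, the plateau approaches a level set by each response's positive area minus its negative area, while the initial rise reflects mainly the positive part. Shrinking the negative area therefore raises late relative to early with no change in adaptation. Two groups could even rise and recover on the same schedule and differ only in this depth. We cannot tell beforehand whether ours do, but the rest periods let us find out.

We should compute three means from each person's average block, at 4 to 6 s, 12 to 20 s and 26 to 30 s, relative to the last 4 s before onset. After checking that the baseline has settled and that the groups rise at similar rates, we compare them on each window. Our deciding test is the group effect on the plateau with the early response and the undershoot as covariates, using Dunnett's comparisons against controls.

We read a reliably higher adjusted plateau, with comparable early responses, as evidence that a group adapts less. If a shallower undershoot accounts for the gap, we report a difference in response shape and leave adaptation unresolved.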